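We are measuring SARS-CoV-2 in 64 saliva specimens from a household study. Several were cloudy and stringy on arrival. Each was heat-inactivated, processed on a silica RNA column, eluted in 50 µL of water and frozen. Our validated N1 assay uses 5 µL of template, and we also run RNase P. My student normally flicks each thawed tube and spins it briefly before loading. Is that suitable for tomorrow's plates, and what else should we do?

Mix the thawed eluates, spin them briefly and load them, just as your student normally does. Freezing and thawing can leave a solution uneven, so gentle mixing helps replicates agree.

Mixing becomes a concern when heated, buffered saliva goes directly into RT-PCR. In that setting, resuspended particles can raise Ct and cause false negatives, so you let tubes stand for at least five minutes and take only the supernatant. Even then, viral signal can disappear while RNase P looks normal. Laboratories differ on how much settling helps, so anyone adopting a direct assay should compare mixed and settled spiked samples first.

Your specimens went through silica columns, which left the saliva particles behind. Their original cloudiness gives you no reason to add a settling step to purified RNA.

Keep the eluates cold and add 5 µL per reaction. Include your extraction blank, no-template control, positive control and standards, and run RNase P as planned. Check that controls pass and replicates agree, then apply your validated cutoff and read quantities from the standard curve.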